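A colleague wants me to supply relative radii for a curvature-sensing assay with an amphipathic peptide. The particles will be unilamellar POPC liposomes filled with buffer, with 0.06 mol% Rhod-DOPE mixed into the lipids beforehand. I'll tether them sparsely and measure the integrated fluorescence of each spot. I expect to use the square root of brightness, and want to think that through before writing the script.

What matters is how the amount of dye grows with size. In MC3 mRNA nanoparticles, premixed Rhod-DOPE follows volume, and I would need a cube root. These liposomes, though, have all their lipid in one bilayer around water, so dye content follows membrane area. Four times the brightness means twice the radius.

I'll subtract background, correct for illumination, and calculate relative radius as the square root of each spot's intensity divided by the square root of the median intensity, as planned.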